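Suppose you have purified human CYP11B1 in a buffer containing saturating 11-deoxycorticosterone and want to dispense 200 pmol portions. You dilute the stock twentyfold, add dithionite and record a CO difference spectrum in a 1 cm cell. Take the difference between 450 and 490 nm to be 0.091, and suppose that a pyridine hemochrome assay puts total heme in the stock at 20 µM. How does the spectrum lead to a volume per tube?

Start with what produces the signal. Dithionite reduces ferric heme to the ferrous state, and ferrous P450 binds CO to give a band near 448 nm. Subtracting the spectrum taken before CO isolates the change caused by that binding.

By the Beer-Lambert law, ΔA450 − ΔA490 = 0.091 × l × f × C. Here 0.091 is the difference coefficient in µM⁻¹ cm⁻¹, l is the path in centimeters, C is the enzyme concentration in the cell, and f is the fraction present as the CO complex. The usual calculation sets f to one.

That assumption deserves attention with CYP11B1, which dithionite only partly reduces when it is saturated with 11-deoxycorticosterone. The assay can then read low, most likely because the enzyme left ferric cannot bind CO. A preparation that falls short calls for a substrate-free sample in 5 mM Cymal-5, with conversion checked in absolute spectra. Here, the heme measurement lets you work out whether anything is missing.

First, divide the signal by the coefficient and the path. This gives f × C = 0.091 / (0.091 × 1) = 1.0 µM.

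Second, undo the twentyfold dilution. The assay accounts for 20 µM enzyme in the stock, which is a lower limit because f cannot exceed one.

Third, set the upper limit. Each P450 molecule carries one heme, so a stock with 20 µM total heme can contain no more than 20 µM P450.

Fourth, compare the limits. They coincide, so within the precision of the measurements the CO assay has counted all the enzyme in this batch. Changing the assay conditions could reveal no appreciable extra amount.

Finally, convert concentration to volume. A 20 µM solution contains 20 pmol per µL, and 200 divided by 20 is 10. Accept the ordinary CO result and dispense 10 µL per tube.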